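A feeding rescue is supposed to show that an animal needs an enzyme's activity. I've been reading about leaf beetle larvae that cannot digest plant cell walls. Replacement enzyme improves their survival, but boiled enzyme or an unrelated protein helps partway too, probably as easily reached food.

What I take from this is that a protein with a special talent is still a protein. Comparing it with nothing measures the talent and the ordinary properties together.

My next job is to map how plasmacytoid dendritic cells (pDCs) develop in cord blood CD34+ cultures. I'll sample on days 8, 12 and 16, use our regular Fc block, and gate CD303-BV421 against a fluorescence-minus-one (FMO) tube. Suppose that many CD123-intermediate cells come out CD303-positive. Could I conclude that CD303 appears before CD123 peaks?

I would again be comparing a protein with nothing, and crediting all its behavior to its specialty. The FMO is my vehicle group, antigen recognition corresponds to catalysis, and the antibody's ordinary property is having an Fc region. Cells that grab it could lead me to invent a developmental stage.

In these cultures, the intermediate cells' CD303 signal can indeed be largely nonspecific, probably through CD64, and a regular block may leave it intact. So I couldn't draw that conclusion, even though some of those cells may be precursors.

Unlike nourishment in the larvae, this background can be suppressed directly. Human IgG with TruStain FcX nearly abolishes it and spares CD123-high cells. I'll run that pair beside our block at each time point, starting with 2.5 µL each in 50 µL and titrating the IgG. After 15 minutes at room temperature, I'll stain without washing. If the signal persists, I'll check CD303 mRNA in sorted cells. If it collapses, I'll record them as CD123-intermediate, CD303-negative.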